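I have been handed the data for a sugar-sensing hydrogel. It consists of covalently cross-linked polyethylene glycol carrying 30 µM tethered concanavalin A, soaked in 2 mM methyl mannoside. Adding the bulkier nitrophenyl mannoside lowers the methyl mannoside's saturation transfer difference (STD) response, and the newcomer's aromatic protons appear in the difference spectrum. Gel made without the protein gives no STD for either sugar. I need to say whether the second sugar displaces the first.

The protein-free gel gives no STD, so the transfer I am seeing depends on the lectin. Concanavalin A has one sugar-binding site per subunit, and the surrounding polymer is a permanent support.

I would distrust a displacement reading if the molecule losing STD also built the network. Fibres made from small molecules exchange with solution and can take in an additive, changing both the amount of solid and the release rate. That calls for measuring dissolved gelator and looking for rigid additive by solid-state NMR. Here neither sugar builds the network, and the protein loading fixes the number of sites. An ordinary competition experiment will do.

First, I will prepare matched gels with the same lectin loading, pH, temperature and methyl mannoside concentration, keeping the calcium and manganese that the lectin needs. I will add increasing amounts of nitrophenyl mannoside, include a sample with none, and allow time for diffusion throughout each gel.

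Second, I will irradiate protein resonances near 0 ppm, with a reference at 40 ppm. I will use the blank to confirm that these settings do not saturate either sugar directly.

Third, I will follow a resolved peak from each sugar over saturation times of 0.25 to 6 seconds. With I₀ as the reference intensity and Isat as the saturated intensity, STD = (I₀ − Isat)/I₀. Fitting STD(t) = STDmax[1 − exp(−kt)] gives the initial slope, STDmax × k, which limits bias from relaxation and rebinding.

Finally, I will plot the methyl mannoside slope against competitor concentration, using replicates to judge small changes. A progressive decline is what competition predicts, particularly as both mannosides are known to bind this pocket. If the titration shows it, I will report that nitrophenyl mannoside displaces methyl mannoside.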